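How would you know that you had saved a protein from freezing damage? You might watch light scattering after the thaw, and find that a trace of soap-like additive stops it rising. But the clumps have formed already. You have merely halted their growth, and hardly any extra protein remains soluble.

An immunologist faces something similar when ranking donors' B cells by their first chemical response to the cytokine IL-13. A clipped form of the receptor fires that opening signal but holds back what should follow. Both measurements register something real, and both exaggerate success because they stop short of the demanding part.

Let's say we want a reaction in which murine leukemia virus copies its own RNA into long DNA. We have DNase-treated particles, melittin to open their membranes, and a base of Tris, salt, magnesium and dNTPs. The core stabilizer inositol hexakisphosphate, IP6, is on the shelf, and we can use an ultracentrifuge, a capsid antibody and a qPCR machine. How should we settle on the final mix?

Notice that we could optimize either a prerequisite or the end result. Improving a prerequisite tells us nothing about other needs that remain unmet. Core recovery would be our quiet scattering trace, or our opening signal, and following it would lead us to millimolar IP6, with abundant cores and very little DNA.

So we optimize on DNA. We also need a fact that no analogy supplies: in this system, IP6 and dNTPs must be joined by millimolar ribonucleotides. All four stabilize cores, yet only ATP or CTP works alone, and we don't know why. Start with 6.7 mM neutralized ATP, 40 µM IP6, 3.3 mM magnesium chloride and 6.25 µg/mL melittin in the base. Incubate for ten hours at 37 °C, then quantify early, intermediate and late products beside a reaction lacking ATP.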